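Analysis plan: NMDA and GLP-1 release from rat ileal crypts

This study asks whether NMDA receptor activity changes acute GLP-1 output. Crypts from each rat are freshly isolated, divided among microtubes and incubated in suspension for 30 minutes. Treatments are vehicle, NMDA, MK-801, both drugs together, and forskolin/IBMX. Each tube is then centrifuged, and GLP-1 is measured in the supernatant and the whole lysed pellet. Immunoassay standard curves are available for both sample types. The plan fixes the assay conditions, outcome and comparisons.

Choice of buffer. The assay will use conventional Mg²⁺-free saline to relieve the resting block of NMDA channels. That choice causes trouble in established adherent crypt cultures, which can detach rapidly even when calcium is present. Cells are then missing from the lysate, and percentage secretion can be overstated. Although the evidence is informal, such cultures should keep Mg²⁺ unless before-and-after counts show that they stay attached with less. Here the crypts are already suspended and are recovered by centrifugation. There is no attachment to a plate to lose, so no attachment pilot or correction is required.

1. All tubes will receive the same calcium-containing saline, with glycine and solvent concentrations matched across treatments. The stock suspension will be mixed gently between aliquots, and treatment order will be randomized within each preparation.

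2. Concentrations will be read from the appropriate standard curve and converted to amounts using sample volumes and dilution factors. Samples above the assay range will be diluted and measured again.

3. The outcome will be 100 × supernatant amount / (supernatant amount + pellet amount). This adjusts for differences in hormone content between aliquots.

4. Routine quality checks will cover LDH leakage, total GLP-1 and the response to forskolin/IBMX. Acceptance limits will be fixed before treatment labels are revealed, and all exclusions will be reported.

5. Replicate tubes will be averaged, with the rat as the experimental unit. Paired comparisons will test NMDA against vehicle, MK-801 against vehicle, and the combination against NMDA. Tests will be two-sided because receptor blockade could move secretion either way, and the three P values will receive a Holm adjustment.

6. Differences will be reported in percentage points with 95% confidence intervals. In preparations that pass the quality checks, a higher percentage will be read in the ordinary way, as increased release.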